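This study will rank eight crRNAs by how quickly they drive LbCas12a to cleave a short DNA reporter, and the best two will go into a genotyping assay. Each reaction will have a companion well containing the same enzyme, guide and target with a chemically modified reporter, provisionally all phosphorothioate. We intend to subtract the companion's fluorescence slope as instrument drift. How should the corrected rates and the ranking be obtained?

The subtraction is valid only if the companion reporter stays whole. Activated LbCas12a cuts short reporters despite complete phosphorothioate or 2′-O-methyl substitution. Either would put real activity into the drift estimate, understating rates and possibly blurring close rankings.

Control strand. We will replace the provisional design with locked nucleic acid (LNA) at every position, which gives complete protection. Mixed LNA and DNA designs are excluded because they only slow or reposition the cut.

Qualification. Findings on these modifications are not uniform across labs. Before the screen, we will therefore record the LNA strand and plain DNA, with and without target, beyond the planned read time. Acceptance requires a rise from DNA with target and no departure of LNA from its target-free trace.

Calculation. For each guide, both slopes will be fitted over the same early, linear window:

Corrected rate = DNA reporter slope − qualified LNA reporter slope.

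We will average the corrected rates across replicates, rank the eight guides and advance the fastest two.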